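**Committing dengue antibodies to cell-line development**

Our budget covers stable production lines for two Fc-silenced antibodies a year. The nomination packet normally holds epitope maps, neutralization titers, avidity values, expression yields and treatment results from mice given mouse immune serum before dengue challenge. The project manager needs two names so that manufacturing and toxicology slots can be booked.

Establish protection against human-serum enhancement before nominating. The usual packet can exclude a good product, because treatment appears to involve competition with enhancing antibodies, and those differ between mice and people.

1. **Obtain human convalescent sera.** This choice matters most. Use primary infections with serotypes other than the challenge serotype, and keep donors separate so that disagreements remain visible.
2. **Titrate each on FcγRIIA-bearing K562 cells.** Each serum has its own peak enhancing dilution.
3. **Test suppression at that peak.** Incubate serum with virus for 30–45 minutes, then similarly with candidate in twofold dilutions from 2,000 ng/mL. Add cells and run flow cytometry at 48 hours. Across epitopes, this tracks protection better than the packet's neutralization and avidity values.
4. **Calculate relative infection.** Divide the percentage infected with serum plus candidate by that with serum alone. Below about 0.5 at 1,000 ng/mL suggests protection, but this provisional threshold cannot disqualify a candidate.
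5. **Pilot every serum in mice.** Doses do not carry over, and human serum may require several times the mouse-serum volume.
6. **Give serum on day −1, sublethal challenge on day 0 and treatment on day 1.** For each donor, include all candidates, a nonbinding Fc-silenced antibody and a known protective antibody. Add a nonimmune human serum group to show that disease depends on enhancement.
7. **Verify the run.** Nonbinding controls should reach humane endpoints, while the other controls should survive. Recalibrate the culture threshold wherever it disagrees with survival.
8. **Nominate from those that protect against human sera, ideally at least two.** Mouse serum supplies a harsher test for ranking them. Lethal virus-only challenge confirms activity but separates candidates poorly.

State in the nomination that the supporting evidence is sparse and does not separate serum species from serotype or volume. Human serum may simply be more forgiving. Neither model is validated against patient outcomes, and passive transfer resembles infant disease more than secondary infection.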